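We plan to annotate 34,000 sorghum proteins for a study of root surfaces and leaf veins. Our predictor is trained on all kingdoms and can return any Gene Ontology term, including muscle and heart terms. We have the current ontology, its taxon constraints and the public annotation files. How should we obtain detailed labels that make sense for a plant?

Be careful with any step that turns a general description into an automatic veto. Real cases that don't fit the description are lost as a group. Microbiologists who insist on two enzyme fingerprints for every Listeria innocua isolate lose whole clones, possibly because methylation blocks one enzyme.

Your veto would be the taxon constraints, and your missing clones would be the tissues you care about. Epidermis development has been marked non-plant, yet its descendant, epidermal cell fate specification, is curated for root genes. Deleting everything beneath constrained terms therefore throws away real plant biology.

Work upward instead. Take experimentally supported terms from all green plants, since sorghum alone would supply too few. Add plant-only terms and all ancestors. Use constraints to flag conflicts, and decide each from its annotations. Replace every prediction outside the set with the most specific allowed ancestor on each upward path. Sarcomerogenesis, for instance, yields actomyosin structure organization among others. Record the original, and treat its replacements as hypotheses.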